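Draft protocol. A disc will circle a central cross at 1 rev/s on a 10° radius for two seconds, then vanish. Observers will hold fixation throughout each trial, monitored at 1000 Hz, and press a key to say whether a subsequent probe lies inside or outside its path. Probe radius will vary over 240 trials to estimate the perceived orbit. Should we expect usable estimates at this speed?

Comments. This resembles designs in which a target is slow enough to follow but too fast for the movement that reports it. Saccades to a disc like yours, travelling at 63°/s, cover only about 70% of the radius. The cause is unknown, but when landing points are the measure it calls for a ceiling near 20°/s, for amplitudes of 85%.

That error needs a saccade to the target, and your observers keep fixating and answer by key. The relevant limit is attentional tracking, about 2 rev/s, so expect usable estimates. The saccadic shortfall predicts nothing about their value.

1. Keep 1 rev/s at 10°, with no gain-based ceiling.
2. Exclude fixation breaks as usual.
3. Fit the responses against probe radius and report the midpoint.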